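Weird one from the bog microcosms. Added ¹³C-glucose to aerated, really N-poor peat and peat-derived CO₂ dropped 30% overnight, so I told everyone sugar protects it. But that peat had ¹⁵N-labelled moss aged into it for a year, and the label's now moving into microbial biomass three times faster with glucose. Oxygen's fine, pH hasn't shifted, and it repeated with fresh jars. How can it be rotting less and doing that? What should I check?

It may not be rotting less. Your 30% drop shows that less peat carbon was respired, which is different from less peat being broken down. Most likely, the microbes are burning glucose for energy while mining the peat for N, with the released carbon staying in cells or solution. I would soften the claim to "sugar lowers peat-derived CO₂ overnight".

The other strong possibility is that growing microbes are capturing more of the ¹⁵N already dissolved or recycled during that year, with no extra breakdown. The quickest check is a budget: compare the absolute biomass ¹⁵N gain with the starting amount in ammonium, nitrate and dissolved organic N. A gain well beyond those pools points to release from solids, although that includes dead microbes as well as moss.

To separate release from uptake, measure gross N mineralisation by pool dilution alongside CO₂, with and without glucose. Use matching unlabelled peat, since moss ¹⁵N would bias the calculation. Add about 3 mg N/kg as 99 atom% ¹⁵NH₄Cl, and measure ammonium and its enrichment at 0, 4 and 24 hours, sooner if ammonium runs out. Faster mineralisation supports mining without proving it.

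Then run control, glucose, ammonium, and glucose plus ammonium jars of your labelled peat, with four or five replicates harvested at 0, 1, 3, 7 and 14 days. Track ¹⁵N in washed solids, extracts and biomass, plus unlabelled carbon in CO₂, solution and biomass. Mining should increase ¹⁵N loss from solids, probably raise peptidase or chitinase activity, and weaken with ammonium. Judge that by loss from solids, because added ammonium dilutes biomass labelling anyway.

Keep measuring after the glucose is gone. Protection requires a lasting deficit in peat carbon loss, and a rebound would suggest temporary substrate switching.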